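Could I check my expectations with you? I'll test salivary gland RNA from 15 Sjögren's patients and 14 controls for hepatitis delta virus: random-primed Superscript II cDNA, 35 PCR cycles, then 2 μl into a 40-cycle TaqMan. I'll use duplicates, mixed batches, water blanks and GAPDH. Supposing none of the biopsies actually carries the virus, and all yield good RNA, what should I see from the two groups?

Without viral template, the first PCR has nothing specific to amplify, and the TaqMan probe has nothing to detect. The large total number of cycles may generate off-target products, but these should rarely give a signal because fluorescence also requires probe binding. Inflamed Sjögren's glands contain more lymphocyte RNA than control glands, but that difference does not supply a delta virus sequence.

The more credible risk is contamination, since opening tubes after 35 cycles can spread amplicons, and the second reaction can detect a few copies. This requires a source, such as a positive control or earlier delta virus work, and none is described. Even if one exists, producing a false disease association would require it to reach patient samples preferentially. Mixed batches expose both groups to the same reagents and handling, so stray template should strike them about equally. Contamination heavy enough to affect many samples should also appear in water blanks carried through both rounds, while occasional events would tend to give discordant duplicates.

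The expected result is therefore no delta virus amplification in either group, with 0 of 15 patients and 0 of 14 controls positive, negative blanks and GAPDH detected throughout. An isolated positive well would most likely be an artefact and should be retested from the original RNA. No systematic difference between the groups should appear.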